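Sec22b knockdown is meant to reveal how much dendritic cells rely on traffic from the endoplasmic reticulum to present antigens. It can also strip them of endosomes carrying the peptide-trimming enzyme IRAP, possibly by sending IRAP astray. Routine markers overlook this loss, which can itself hinder presentation.

When two processes depend on one component, removing it cannot show how much either contributes.

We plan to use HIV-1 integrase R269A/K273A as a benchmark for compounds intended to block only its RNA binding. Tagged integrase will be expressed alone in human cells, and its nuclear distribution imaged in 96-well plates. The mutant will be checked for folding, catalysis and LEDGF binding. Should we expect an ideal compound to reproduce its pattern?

The mutation corresponds to the knockdown, our checks to the routine markers, and binding of INI1/SMARCB1 to the overlooked endosomes. For integrase the link is known: INI1 and RNA require the same C-terminal residues, and this mutant, like K264A/K266A, loses both to a similar extent. Its pattern may therefore exaggerate what RNA loss does, and we could discard a truly selective compound for failing to match. The size of any mismatch is unknown.

1. Measure the domain's binding to TAR RNA and INI1 residues 183–304 in parallel, at subsaturating concentrations in about 100 mM NaCl.
2. Run wild type, W235F and W235E alongside. Expect the first two to bind both partners, and W235E and the benchmark to lose both.
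3. Verify INI1 loss by pull-down of full-length integrase.
4. Judge compounds by both binding assays, and reject none merely for differing from the mutant.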